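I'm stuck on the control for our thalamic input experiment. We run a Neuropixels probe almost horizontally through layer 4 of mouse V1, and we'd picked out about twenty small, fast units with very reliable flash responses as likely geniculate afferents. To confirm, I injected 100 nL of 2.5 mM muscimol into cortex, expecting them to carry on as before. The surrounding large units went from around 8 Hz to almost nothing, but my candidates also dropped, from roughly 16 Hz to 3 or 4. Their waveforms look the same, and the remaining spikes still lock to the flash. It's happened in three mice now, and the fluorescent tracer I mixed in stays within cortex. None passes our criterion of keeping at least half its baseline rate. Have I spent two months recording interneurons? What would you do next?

Probably not. Drop the half-baseline criterion, because cortical muscimol can remove most of an afferent's firing, possibly through lost corticothalamic feedback or presynaptic GABA-A receptors. What suggests thalamic origin is residual firing beside nearly silent neighbors, as you have. The drop may not occur in every preparation, and strongly driven interneurons can also retain a few flash-locked spikes, so check both waveforms and thalamic dependence.

Start with the data you have. Average the raw spike-band waveforms across channels, correcting sampling offsets and clipping the scale near 5 µV. Look for a brief spike followed by a second peak lasting over 1 ms and spanning more than 10 Neuropixels 1.0 channels. Somata usually have a compact footprint. Check whether candidates lead cortical flash responses by several milliseconds, and inspect baseline cross-correlograms. A sharp peak in neighbors 1 to 3 ms later supports an excitatory input, whereas a trough suggests an interneuron. Also compare evoked spikes per flash separately from spontaneous rate, and check that small spikes aren't being lost to drift.

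Next, I'd repeat the injection, then put tetrodotoxin (100 nL, 100 µM) into dLGN. The remaining spikes should vanish. Driven cortical cells would stop too, so require the waveform as well, and leave conflicting units unclassified. A second probe in retinotopically matched dLGN shows whether firing falls at the source, though steady rates there don't exclude an effect at the terminals. Monitor pupil and running, since arousal can change, and remember that free muscimol can travel beyond a separate tracer. A saline session controls for time and pressure.

If it remains ambiguous, stimulate dLGN electrically under cortical muscimol, without tetrodotoxin. Axons should follow trains around 100 Hz at a fixed latency with minimal jitter. Keep all three datasets meanwhile.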